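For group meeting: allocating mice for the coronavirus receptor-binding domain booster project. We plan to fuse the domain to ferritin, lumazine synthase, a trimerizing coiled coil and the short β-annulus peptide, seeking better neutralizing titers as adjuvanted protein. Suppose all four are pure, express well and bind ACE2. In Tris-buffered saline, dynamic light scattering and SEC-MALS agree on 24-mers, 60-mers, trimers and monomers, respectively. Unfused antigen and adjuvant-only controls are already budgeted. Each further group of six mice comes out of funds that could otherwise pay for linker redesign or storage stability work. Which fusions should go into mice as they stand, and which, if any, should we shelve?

The obvious allocation is to advance the three constructs that assemble and shelve the β-annulus fusion, since a monomer should behave like unfused antigen. Ferritin, lumazine synthase and the coiled coil have the intended sizes and bind ACE2, so I see no reason to hold them back. Antibodies against the scaffolds are possible, but don't generally prevent a useful response to the displayed domain.

Could the monomer nevertheless improve titers? Agreement between light scattering and SEC-MALS makes a simple column artifact unlikely, so I accept that it is monomeric in Tris-buffered saline. However, β-annulus peptides assemble through weak, concentration-dependent contacts, unlike those stable cages. The mice will receive protein mixed with adjuvant, where adsorption or local crowding could favor association. Even small or irregular clusters could improve uptake and B cell receptor crosslinking without forming a proper capsid. Your measurements don't cover that setting.

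Against this, the bulky domain may obstruct assembly everywhere, and dilution after injection would work against it. That leaves real uncertainty, but the protein is pure, well expressed and apparently folded, and its only failure is on an indirect predictor that is least reliable for this kind of scaffold. Linker redesign would spend money optimizing that same predictor before you know whether anything needs fixing. Storage work is better done once you have a winner. With the unfused control already funded, six more mice can reveal a large benefit, though probably not a subtle one, and a success would give you a scaffold with very little foreign sequence.

I would put all four into mice as they stand, matched for receptor-binding domain dose and adjuvant, and shelve none yet. I'm most confident about the two cages. The β-annulus fusion is a less certain bet, but has enough chance of beating unfused antigen to earn its group.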